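Can a culture go short while its main input is still plentiful?

Ammonia-oxidising archaea can. Given extra ammonium without extra pyruvate, they may stop multiplying early, probably because the pyruvate is spent removing their peroxide. They continue making nitrite, so anyone following that product expects more cells than the vessel holds.

Mouse B cells can too. Brief spells without serum reduce their switching to IgE antibodies even with all the stimuli present, because serum provides supporting steroid hormones. Switching to IgG1 carries on, and makes the medium seem adequate.

Each culture has a second requirement, and a reassuring sign that doesn't measure it.

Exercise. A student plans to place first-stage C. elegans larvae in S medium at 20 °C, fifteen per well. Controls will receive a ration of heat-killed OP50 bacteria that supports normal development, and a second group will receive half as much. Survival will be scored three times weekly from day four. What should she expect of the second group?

Solution. She is scaling down an altered diet on the strength of its performance at full dose. Yet success shows only that every minimum is met, and one may be met very narrowly. The bacterial mass corresponds to the ammonium or the stimuli, and a nutrient, probably damaged by heat, to the pyruvate or steroid. Healthy controls are her reassuring sign. She may get far fewer adults than expected, and mistake arrest for a slight delay.

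Specifically, a twofold dilution of heat-killed E. coli can stop larvae in the dauer stage, although live bacteria allow roughly 30- to 40-fold. These limits are poorly mapped, and there is no identified nutrient to restore.

She should grow both groups on the proven ration, then wash them and halve the food in young adulthood. Restriction from hatching requires a week's pilot with the same batch, counting adults daily and confirming suspected dauers by survival in 1 percent SDS. She should accept the half ration only if nearly all larvae mature.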